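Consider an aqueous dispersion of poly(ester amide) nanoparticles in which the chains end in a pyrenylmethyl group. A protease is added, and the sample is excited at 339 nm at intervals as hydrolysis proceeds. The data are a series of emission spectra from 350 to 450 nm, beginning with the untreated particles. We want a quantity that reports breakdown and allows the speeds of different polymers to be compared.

The usual approach expects pyrene's third-to-first band ratio to fall as labels leave an oily core, but these particles offer pyrene no such environment.

Define R = I(387 nm)/I(376 nm). Emission from different label populations adds, so R = Σ wᵢRᵢ, where Rᵢ is a population's own ratio and wᵢ is its share of the 376 nm intensity.

Initially only intact particles contribute, giving about 0.61, close to pyrene in water. Polar backbone groups, absorbed water or surface labels may be responsible. Hydrolysis transfers emission to populations with higher ratios, so the average climbs to about 0.67–0.69. If fragments then enter another environment, perhaps by aggregating, the average can slip toward 0.65 while cleavage continues.

One value of R can therefore correspond to two stages, and it cannot be inverted to give percent degraded. Instead, plot ΔR = R(t) − R(0) at constant temperature and rank polymers by time to the maximum, which comes before completion.

Few polymers support this picture. Check your direction of change with 2 mM NaOH for 24 hours at 37 °C.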